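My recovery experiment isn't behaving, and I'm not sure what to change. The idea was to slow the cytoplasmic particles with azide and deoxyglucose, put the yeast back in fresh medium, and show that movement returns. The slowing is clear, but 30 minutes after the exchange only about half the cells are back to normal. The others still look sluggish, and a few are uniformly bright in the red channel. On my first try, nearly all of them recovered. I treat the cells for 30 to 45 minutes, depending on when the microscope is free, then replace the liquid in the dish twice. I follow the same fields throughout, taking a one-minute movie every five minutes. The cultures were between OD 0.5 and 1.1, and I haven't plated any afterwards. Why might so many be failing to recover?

The likeliest cause is incomplete washout, made worse by the longer treatments. Two exchanges can leave a fair amount of inhibitor in a dish, and deoxyglucose is trapped in cells as its phosphate, so recovery slows with exposure. The uniformly red cells are probably dead, as dead yeast often autofluoresce, but the sluggish ones may just need longer.

I would work through the causes in this order:

- Inhibitor carryover and exposure are the easiest to fix. Treat for exactly 20 minutes, or the shortest time that gives clear slowing, and start only once the microscope is yours. Wash five times with 2 mL of warm medium containing 2% glucose, then again five minutes later.
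- Light damage may be adding to the stress. Your schedule gives about seven minutes of imaging during recovery alone. Try 10 to 20 second movies at lower power, at 0, 15, 30 and 60 minutes.
- Culture state could explain the difference from your first try, since OD 0.5 to 1.1 spans a range of growth conditions. Keep cells in log phase overnight and use them at OD 0.4 to 0.6. Keep the medium pH constant too, because azide is more potent in acid.

The quickest test is to compare your imaged fields with unexposed fields in the same dish at the end. If only the imaged cells are sluggish, light is responsible. If both are, wash again and wait another 30 minutes. Improvement then points to carryover or slow recovery. Run an untreated dish through the same washes and imaging as a control.

Also plate about 200 cells each from treated and untreated samples on YPD, and count colonies after two days. Similar counts mean the treatment is survivable, while a large drop means you should lower the dose or time. Methylene blue gives a rough answer the same day. Report dead cells separately from the mobility data, and if washing remains unreliable, switch to a flow chamber with continuous perfusion.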